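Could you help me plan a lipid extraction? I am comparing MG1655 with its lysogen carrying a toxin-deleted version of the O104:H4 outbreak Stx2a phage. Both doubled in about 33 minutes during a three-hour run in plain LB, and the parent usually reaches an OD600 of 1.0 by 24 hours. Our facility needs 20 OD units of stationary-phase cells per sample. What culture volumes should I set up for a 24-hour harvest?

The parent needs about 20 ml, but that volume of lysogen will probably supply only 2 to 6 OD units. K-12 carrying this phage can match its parent during exponential growth, then crash early in stationary phase to roughly 10-30% of the parent's final OD. The apparent cause is prophage induction and lysis without any added inducer.

Growing 70 to 200 ml might replace the missing material, but you would be extracting survivors and membrane debris. Settle the harvest time first.

1. Follow three independent cultures of each strain for 24 hours in your intended flasks. Report doubling time, peak OD, final OD and fractional loss, 1 − final/peak.

2. Run qPCR for a phage gene and a chromosomal reference on the exponential starter and the final whole culture. Calculate ΔCt = Ct(phage) − Ct(reference), then ΔΔCt = ΔCt(final) − ΔCt(starter). The fold increase is 2^(−ΔΔCt). A large increase with falling OD supports induction.

3. Measure uninduced phage release alongside the curve. Take viable counts across any decline, and confirm by colony PCR that survivors retain the prophage.

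4. If the pilot crashes, harvest both strains at a matched stage before the decline, using volume in ml = 20/OD at harvest. If you need older cells, try glucose minimal medium, where induction may be negligible, and repeat both the curve and the qPCR there.

The pilot matters because the evidence covers only two related phages in one K-12 host, and toxin-deleted versions are untested. Yours probably crashes if its induction and lysis genes are intact, although aeration could change the outcome. Nor should you reuse this forecast for every Stx2a phage, since uninduced 933W lysogens can release no detectable phage.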